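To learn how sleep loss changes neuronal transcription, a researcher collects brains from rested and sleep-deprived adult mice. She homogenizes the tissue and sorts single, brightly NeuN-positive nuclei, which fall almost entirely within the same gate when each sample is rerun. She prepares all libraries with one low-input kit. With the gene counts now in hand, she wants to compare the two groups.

A gene's measured abundance is a weighted average over everything collected. If a fraction f of the RNA is non-neuronal, then

observed = (1 − f) × N + f × C,

where N and C are its abundances in neuronal and contaminating RNA. Subtracting N gives an error of f × (C − N). A substantial f that differs between groups can therefore imitate regulation.

That can happen when neurons are collected as the flow-through after a non-neuronal antibody cocktail, because weakly labeled endothelial cells and oligodendrocytes are kept by default. Laboratories see this inconsistently, so marker checks determine whether CD31 or anti-O4 beads are worth adding.

Here, each nucleus had to display NeuN to be collected. Endothelial and oligodendrocyte nuclei lack it, and rerunning the samples confirmed the sort. Thus f is near zero, and the observed abundance approximates N without further depletion.

She should normalize the counts and test differential expression as usual, treating mice as replicates. Looking at Cldn5 and Olig2 during routine quality control lets her check that approximation.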